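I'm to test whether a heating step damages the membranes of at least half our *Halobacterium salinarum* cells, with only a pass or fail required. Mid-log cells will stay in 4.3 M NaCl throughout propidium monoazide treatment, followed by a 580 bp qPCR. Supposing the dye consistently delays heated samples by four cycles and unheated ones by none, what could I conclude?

Osmotic bursting is the obvious worry, but the cells remain in full-strength brine.

The dye does have a protein coat to cross, and sheltered targets tend to look unaffected. Antibiotics can seem useless against bacteria inside implanted tubing, probably because tissue plugs keep them out. Here the S-layer apparently impedes the dye, and salt weakens it, so some damaged cells will count as intact.

Could that reverse my verdict? With efficient amplification, four cycles leaves about 6% apparently intact. Better access could only lower that figure, which is already far below half. The unheated samples would show that the dye isn't suppressing intact cells.

I'll run it in brine as planned. Four cycles would be a pass.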